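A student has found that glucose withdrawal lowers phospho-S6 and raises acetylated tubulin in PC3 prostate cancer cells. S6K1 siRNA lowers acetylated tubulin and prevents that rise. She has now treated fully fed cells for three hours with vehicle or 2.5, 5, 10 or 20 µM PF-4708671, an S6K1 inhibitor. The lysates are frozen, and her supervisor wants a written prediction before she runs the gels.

**1. What should she predict for acetylated tubulin?**

It should fall as the dose increases. Glucose withdrawal leaves S6K1 inactive and dephosphorylated at Thr389, whereas PF-4708671 leaves it inactive and hyperphosphorylated. In the working model, dephosphorylated, cytoplasmic S6K1 supports acetylation, and the drug drains that pool. Predicting a rise because phospho-S6 drops, or no change because the protein remains, overlooks this difference.

**2. How should she test the prediction?**

She should probe each lysate for phospho-Thr389, phospho-S6, acetylated tubulin and their three total proteins. Falling phospho-S6 confirms inhibition even as phospho-Thr389 climbs. Fold change is the acetylated-to-total α-tubulin ratio with drug divided by that ratio with vehicle. The evidence is narrow, so her own series must supply the size of the effect.

**3. Would a fall prove that acetylation requires catalysis?**

No. The drug changes activity and phosphorylation together, and it may have other targets. She would need to treat S6K1-deficient cells, measure nuclear and cytoplasmic S6K1, and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.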